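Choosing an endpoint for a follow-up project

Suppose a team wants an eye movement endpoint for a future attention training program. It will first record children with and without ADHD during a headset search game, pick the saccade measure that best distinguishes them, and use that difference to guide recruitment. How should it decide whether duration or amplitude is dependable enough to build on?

Saccade differences between these groups in virtual search can become inconclusive after adjustment for unequal sample loss, even when most recordings lack only about 1% of samples or less. Passing an exclusion threshold gives no protection. An endpoint chosen on the raw contrast can therefore carry a dependence on tracking quality into the next project.

Before ranking candidates, calculate each child's loss as 100 × invalid samples / total samples, and compare the groups within each task. Where amounts and patterns match, use the ordinary contrasts. Where loss differs, regress each candidate on group, then on group plus continuous loss. Tabulate both estimates and their confidence intervals, including when the loss stems from ADHD itself.

The relative accuracy of these fits is unknown, so the adjusted estimate should not enter a power calculation as the corrected truth. Work out recruitment under both.

A candidate that changes little has survived adjustment for overall loss. One that fades, or comes from groups with no overlap in loss, may still reflect real behavior. Record it as inseparable from tracking quality in these data, and do not base the project on that contrast alone.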